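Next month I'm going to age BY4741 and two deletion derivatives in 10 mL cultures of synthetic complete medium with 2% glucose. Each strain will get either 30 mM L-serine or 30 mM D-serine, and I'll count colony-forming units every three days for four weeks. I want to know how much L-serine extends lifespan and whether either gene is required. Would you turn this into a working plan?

Comparing L-serine only with an equal dose of D-serine is the conventional design, but at 30 mM it will understate your effect, because D-serine also extends lifespan. In your parent strain and medium it does so throughout 10–30 mM, for reasons that remain unknown, while at 5 mM it has no effect. The high dose could also hide a gene's role, since a deletion can block the response to 5 mM L-serine yet leave strong extension at 30 mM.

1. For each strain, set up untreated cultures, 5 mM L-serine and 5 mM D-serine. L-serine already works in the parent at this dose, so make this your primary test.

2. Give each strain an unsupplemented condition with 0.5% glucose. This tells you whether a mutant that ignores serine can still have its life extended.

3. Keep both isomers at 30 mM as a secondary comparison. Add matched 10 and 20 mM pairs if you want a dose response.

4. Add serine at inoculation, run everything side by side in triplicate, and follow your plating schedule.

5. Compare mean lifespans with confidence intervals within each strain. Some deletions live longer already, so each needs its own untreated baseline.

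6. At every dose, report the total benefit (L minus untreated), the control's effect (D minus untreated) and the stereospecific advantage (L minus D).

In the parent, expect 30 mM L-serine to roughly equal or slightly exceed glucose restriction, with D-serine giving a smaller gain than either.

Decide the genetic question at 5 mM. Where a mutant loses that benefit but still responds to glucose restriction, conclude that the low-dose effect depends on the gene, even if 30 mM L-serine still works.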